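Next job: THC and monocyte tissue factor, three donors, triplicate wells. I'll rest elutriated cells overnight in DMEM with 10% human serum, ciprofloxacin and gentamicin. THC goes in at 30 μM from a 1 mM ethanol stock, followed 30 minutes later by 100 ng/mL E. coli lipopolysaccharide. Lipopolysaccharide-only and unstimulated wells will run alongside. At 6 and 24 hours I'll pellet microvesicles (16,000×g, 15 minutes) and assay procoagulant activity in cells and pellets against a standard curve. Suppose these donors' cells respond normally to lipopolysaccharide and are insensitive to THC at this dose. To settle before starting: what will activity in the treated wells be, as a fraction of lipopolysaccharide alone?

Following the THC into the well, 30 μM from a 1 mM stock brings 3% ethanol with it, roughly 0.5 M. Your lipopolysaccharide-only wells receive none. Ethanol can dampen monocyte responses to lipopolysaccharide at tens to a hundred millimolar, so this is ample to reduce tissue factor induction. Some will evaporate, but much will remain during the first few hours, when transcription occurs. Insensitivity to THC offers no protection against this.

The tissue factor that is made then stays on cells, often in a poorly active form, or leaves on vesicles. Ethanol injury can expose phosphatidylserine and increase shedding, raising activity per molecule and adding debris to the pellet. This could offset or even reverse the reduction in that fraction, especially at 24 hours. Your spin will also leave smaller vesicles behind, but that matters to the ratio only if treatment changes their size distribution.

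I would expect cellular activity well below that with lipopolysaccharide alone, roughly half or less at 6 hours, although the exact fraction needs measuring. The pellets and 24-hour values are less predictable, and any difference could be mistaken for a THC effect. Before starting, use a 30 mM stock to bring ethanol to 0.1%, match that in every comparison well, and check viability. With those changes, THC-insensitive cells should give a ratio of about 1 in both fractions at both times.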